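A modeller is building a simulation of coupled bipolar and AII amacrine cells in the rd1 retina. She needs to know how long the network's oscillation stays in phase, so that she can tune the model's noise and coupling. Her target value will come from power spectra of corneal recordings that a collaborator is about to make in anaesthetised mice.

An oscillation whose autocorrelation decays as exp(−t/τ) has a spectral full width at half maximum of W = 1/(πτ). Hence τ = 1/(πW), and any drug that narrows the peak inflates τ.

Urethane gives a slowed 7-8 Hz peak with W near 1 Hz, implying roughly 300 ms. Ketamine/xylazine, even under paralysis and ventilation, preserves the isolated retina's 10-15 Hz frequency, with W near 5 Hz, implying roughly 60 ms.

Therefore request ketamine/xylazine without benzodiazepines, and measure W above the fitted background. Evidence is limited, so cross-check with isolated retina.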